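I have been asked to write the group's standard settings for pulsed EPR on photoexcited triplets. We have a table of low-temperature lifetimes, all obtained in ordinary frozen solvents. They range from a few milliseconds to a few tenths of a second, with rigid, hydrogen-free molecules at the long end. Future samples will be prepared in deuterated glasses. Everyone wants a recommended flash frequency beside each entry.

Converting the table directly would treat each lifetime as a property of the molecule alone. What we measured was the sum of molecular and matrix decay rates, and deuterating the glass may reduce that sum by roughly 1 s⁻¹.

I should sort the entries by speed. Around 10 ms, the change would be about a percent. At 100 ms and beyond it can be considerable, so our hydrogen-free compounds need the most attention. Anything dominated by fast intrinsic decay or thermal return to the excited singlet should hardly move.

For the slow group, I will list 1.4 times the tabulated lifetime and derive a frequency from f ≤ 1/[τ ln(1/r)], taking the leftover fraction r as 0.01. I will label these entries provisional, since the basis for that factor is narrow.

Whoever first runs each deuterated sample must replace my estimate. They should flash well below the suggested frequency, scan at least five expected lifetimes, and fit the thermalized tail, checking that spin–lattice relaxation is far faster. Their revised frequency passes if halving it preserves both lifetime and signal per shot.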